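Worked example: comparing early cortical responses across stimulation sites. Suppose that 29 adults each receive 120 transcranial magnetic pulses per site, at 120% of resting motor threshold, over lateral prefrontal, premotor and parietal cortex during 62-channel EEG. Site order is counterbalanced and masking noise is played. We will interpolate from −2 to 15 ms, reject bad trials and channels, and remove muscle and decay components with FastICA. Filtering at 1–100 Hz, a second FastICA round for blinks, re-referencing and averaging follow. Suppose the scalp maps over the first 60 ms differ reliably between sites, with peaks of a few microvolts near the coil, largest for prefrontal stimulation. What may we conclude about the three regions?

I picture the tissue under the coil receiving a pulse every few seconds. Cortical neurons fire, pass through a few hundred milliseconds of inhibition and largely recover. With site order counterbalanced, I doubt that cumulative changes explain the differences.

But if I am a temporalis or frontalis fibre near the lateral prefrontal coil, I am also driven on every pulse. My electrical response can reach millivolts, with a tail lasting tens of milliseconds, so I am still recovering when interpolation ends at 15 ms. Near the premotor and parietal sites, much less muscle is recruited. Masking noise does nothing about this.

Can FastICA separate the two? It relies on independence, yet muscle and cortex respond to the same pulse at nearly the same time and place. Leaving just 0.3% of a 1 mV artefact gives 3 µV, the size of the reported peaks. Removing more can take cortical signal with it, again unequally across sites. Either error would be reliable across people.

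I also wonder whether the neurons get equal doses. Motor threshold calibrates motor cortex, and a few millimetres of difference in depth elsewhere can shift the field appreciably.

I would conclude that the cleaned scalp responses depend on coil position and probably include local cortical activity. I could not conclude that the regions differ in intrinsic dynamics or that prefrontal cortex is most excitable, since its lead is just what residual muscle would produce. I would check whether that lead tracks raw artefact size, survives different cleaning such as SSP-SIR, and persists at low-twitch coil positions with matched modelled fields.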